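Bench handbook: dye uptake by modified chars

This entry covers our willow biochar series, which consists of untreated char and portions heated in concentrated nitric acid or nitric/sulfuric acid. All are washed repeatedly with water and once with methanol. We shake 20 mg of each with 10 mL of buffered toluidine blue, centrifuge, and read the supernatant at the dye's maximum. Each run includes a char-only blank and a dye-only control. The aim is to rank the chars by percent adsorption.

Absorbance at one wavelength measures residual dye only if that dye keeps its spectrum. Harshly oxidized char, however well washed, can release fragments that apparently bind dissolved dye and move its band roughly 35 nm toward the red. The lowered reading mimics adsorption. Your blank cannot correct this, because it contains no dye to be altered.

For each char, dye and pH, do the following before calculating.

1. Shake char in dye-free buffer at the assay's dose and duration, then centrifuge. Brown liquid warns of leaching.
2. Scan this leachate, the test supernatant and the control. After blank subtraction, peak position and shape must agree within replicate scatter, or the calibration does not apply.
3. Add known dye concentrations to solid-free leachate and compare blank-corrected spectra with buffer standards. This check is reasoned rather than proven, but it isolates effects of dissolved material.
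4. If shape and response hold, calculate 100 × (C0 − Cf)/C0 from the control (C0) and residual (Cf) concentrations.
5. Otherwise, report the interference and leave that char unquantified and unranked. Do not switch to the new maximum, since bound and free dye may absorb differently.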